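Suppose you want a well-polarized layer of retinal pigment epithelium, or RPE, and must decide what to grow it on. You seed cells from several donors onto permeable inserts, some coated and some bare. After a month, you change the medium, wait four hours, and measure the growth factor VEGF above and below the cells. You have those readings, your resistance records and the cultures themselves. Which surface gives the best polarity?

The usual answer is to pick the highest basal:apical VEGF ratio, since RPE secretes mainly basally, but that can reject well-polarized cultures. Over four hours, coated inserts can give flat or reversed ratios even when the cells are correctly oriented, so bare inserts tend to win. Perhaps the coating traps VEGF on its way down. Perhaps basal bias depends on slow apical clearance. Both explanations remain untested.

Instead, measure where a membrane protein sits. Bestrophin-1, or BEST1, belongs on the basolateral side.

Compare cultures at about 28 days in matched serum, because morphology keeps changing after resistance levels off. Record resistance as a continuous value, since a cutoff of 200 Ω·cm² would discard many ordinary porcine cultures.

Fix the membranes in 4% paraformaldehyde for 30 minutes, and save a piece for ZO-1 and actin staining. Move the rest through 10% and 20% sucrose for 30 minutes each, then 30% overnight at 4 °C. Embed it, cut 10 µm frozen cross-sections, stain BEST1 and nuclei, and image at about 63×.

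Now comes the calculation that decides the matter. On each side, divide summed fluorescence by signal area. Then divide the basolateral value by the apical value. An index above one means correct polarity. Rank your surfaces by mean index across donors. If the gaps lie within donor variation, call a tie and choose by resistance, epithelial morphology and culture success.

Check that your winner has continuous junctions, circumferential actin and few mesenchymal cells. For supporting evidence, collect VEGF for about 24 hours and multiply each concentration by its compartment's volume. Even then, coating effects may persist, so VEGF alone cannot overrule localization, although it remains the right assay for questions about secretion.

Laminin with 5% serum is a sensible starting point, but its advantage is unproven, so confirm the ranking in your own cells.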